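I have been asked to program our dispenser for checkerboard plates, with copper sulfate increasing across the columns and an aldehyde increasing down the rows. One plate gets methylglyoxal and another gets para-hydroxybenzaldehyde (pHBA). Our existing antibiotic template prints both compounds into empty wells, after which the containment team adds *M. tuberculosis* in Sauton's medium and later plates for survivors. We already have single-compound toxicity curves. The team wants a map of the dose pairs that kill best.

I should program two checkerboards per aldehyde, one delivering it to cells 24 hours ahead of copper and one delivering both together. The template varies concentration but silently fixes timing, which can flip the answer.

Printing everything at once suits methylglyoxal, which sensitizes alongside copper but protects if given earlier. It could make pHBA look like an antagonist, because pHBA sensitizes after a day's lead and apparently protects on simultaneous addition. Moving all the aldehydes earlier would just trade one miss for another.

So all plates get cells on day −1 and copper on day 0, and only the aldehyde step moves. Each keeps a zero-copper column and a zero-aldehyde row. I'll request plating after 10 days at 37°C, from neat to about 10⁻⁶.

For nontoxic aldehyde doses, I'll map I = log10(combination / aldehyde only) − log10(copper only / untreated), separately for each schedule. Negative regions mark sensitization and positive regions mark protection. I have no dependable size for the protection, so I want the signs confirmed in independent runs.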